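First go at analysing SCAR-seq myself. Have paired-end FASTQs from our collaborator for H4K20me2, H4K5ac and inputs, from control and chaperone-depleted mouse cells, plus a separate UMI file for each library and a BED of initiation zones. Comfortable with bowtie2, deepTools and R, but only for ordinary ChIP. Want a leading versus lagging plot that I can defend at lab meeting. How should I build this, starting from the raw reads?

Treat it as ordinary ChIP until deduplication, then count each fragment once, on the strand of read 1. Counting both mates independently cancels the signal. Ask your collaborator which adapters they used, whether they amplified the nascent strand, and which genome build the BED uses. Your UMI files could come from IDT xGen UDI-UMI adapters, with which read 1 is expected to be the complement of the nascent strand, swapping leading and lagging. Don't assume this for other UMI adapters.

- Attach the UMIs to both mates' read names with umi_tools extract before trimming, while the files are still in the same order.
- Trim with cutadapt, align with bowtie2, keep proper pairs with MAPQ of at least 30, and remove blacklisted regions. Then run umi_tools dedup with --paired.
- Run bamCoverage with 1 kb bins, using --samFlagInclude 64 --samFlagExclude 16 for forward counts (F) and --samFlagInclude 80 for reverse (R). Don't normalise the strands separately, and avoid --filterRNAstrand, which assumes dUTP libraries.
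- In R, sum the counts over sliding windows of about 30 kb, drop sparse windows (under 30 fragments is a reasonable start), and calculate partition as (F - R)/(F + R) if read 1 matches the nascent strand. For xGen UDI-UMI libraries, use (R - F)/(R + F).
- Average across 100 kb either side of the initiation zone centres, using the same zones for every sample and excluding those with close neighbours.

To the right of a zone, the nascent leading strand is the forward strand, so a leading bias is negative on the left and positive on the right. For one number per library, flip the sign on the left and average roughly 10 to 90 kb from the centre.

Inputs should be nearly flat. In controls, expect H4K20me2 (old histones) to lean slightly leading and H4K5ac (new) slightly lagging. A real change in strand allocation should move the marks in opposite directions, whereas a shift shared with the input suggests an artefact. Equal histone loss from both strands won't show in this plot.

For lab meeting, show individual replicates with their inputs, and overlay OK-seq fork directionality if available. Test differences across biological replicates, since treating thousands of bins as independent makes almost anything significant. Check the script by running published MCM2-2A data, with the formula for its adapters, and recovering its strong leading H4K20me2 bias. Your best defence of the sign is a control of known bias made with your collaborator's adapters and protocol, since replicates agree and the marks oppose each other even when everything is inverted.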